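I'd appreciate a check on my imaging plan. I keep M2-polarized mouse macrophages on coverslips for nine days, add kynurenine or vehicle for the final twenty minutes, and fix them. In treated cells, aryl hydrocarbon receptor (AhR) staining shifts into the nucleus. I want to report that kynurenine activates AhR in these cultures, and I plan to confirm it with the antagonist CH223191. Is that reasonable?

Your cells see kynurenine for only twenty minutes. Conversion becomes a concern when a phenotype such as raised CD206 emerges over many days of treatment, giving macrophages time to build up quinolinate, which probably signals through NMDA receptors. Your nine days passed before treatment, and you are watching a prompt response of AhR itself, so an enzyme block is unnecessary. Go ahead with vehicle and kynurenine, each with and without CH223191 pretreatment. Validate the antibody and score nuclear-to-cytoplasmic intensity blind. Loss of the shift with the antagonist would support your interpretation.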